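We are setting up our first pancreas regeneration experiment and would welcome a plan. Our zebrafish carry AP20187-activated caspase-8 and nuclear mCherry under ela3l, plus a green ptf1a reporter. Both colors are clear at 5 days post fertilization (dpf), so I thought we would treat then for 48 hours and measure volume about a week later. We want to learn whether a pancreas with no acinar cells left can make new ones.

Move the treatment to 7–9 dpf and use 5 µM AP20187. Until about 7 dpf, acinar tissue multiplies quickly even though it looks mature. Your schedule would leave a small remnant, on the order of five percent, probably because some cells have yet to switch on ela3l. Its regrowth would look like the answer you hope for, and a single late measurement would not expose it.

Image at washout and 2, 4, 6 and 8 days afterward, supplying EdU for two days before each collection. Express volume as a fraction of that in untreated fish of the same age. On days 2–4, look for virtually no intact mCherry nuclei, and back this up with ela3l and trypsin qPCR. If many cells carry both mCherry and EdU, postpone treatment further before considering dose. The best age is not firmly established and may vary with rearing.

Expect little recovery for four days, followed by acceleration. Watch the few green-only cells in the pancreatic head. They are the suspected progenitors, pending permanent lineage tracing.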